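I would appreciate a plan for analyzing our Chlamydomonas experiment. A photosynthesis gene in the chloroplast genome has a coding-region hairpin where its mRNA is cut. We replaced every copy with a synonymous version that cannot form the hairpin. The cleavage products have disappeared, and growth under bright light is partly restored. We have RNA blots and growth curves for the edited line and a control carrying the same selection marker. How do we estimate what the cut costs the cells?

Partial rescue arises when an edit removes one limit on growth while others remain. In nuclear genes, it can also arise because recoding creates a splice acceptor, opening a decay route that masks some benefit. Your transcript is made and stays in the chloroplast, which has no spliceosome, so the ordinary comparison applies. Confirm that full-length RNA rises, then fit growth rates from independent cultures under identical bright light. Subtract the control's rate from the edited line's rate, and report that difference, with its uncertainty, as your estimate of the cost.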